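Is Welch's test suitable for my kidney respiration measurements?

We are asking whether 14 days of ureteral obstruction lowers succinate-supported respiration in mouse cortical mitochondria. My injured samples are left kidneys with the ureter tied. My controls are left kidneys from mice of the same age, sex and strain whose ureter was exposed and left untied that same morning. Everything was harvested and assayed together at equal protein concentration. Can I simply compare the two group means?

Yes. Trouble arises when the control is the obstructed mouse's other kidney, whose mitochondria may also be impaired, hiding part or all of the effect. Your controls come from separate, time-matched sham-operated mice, so that concern does not apply.

Average the technical replicates to get one value per mouse, check for severe skew or outliers, and run Welch's test. Report the obstructed mean minus the control mean with its 95% confidence interval. That difference estimates the effect of obstruction on succinate-supported respiration, and you need no further control group.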